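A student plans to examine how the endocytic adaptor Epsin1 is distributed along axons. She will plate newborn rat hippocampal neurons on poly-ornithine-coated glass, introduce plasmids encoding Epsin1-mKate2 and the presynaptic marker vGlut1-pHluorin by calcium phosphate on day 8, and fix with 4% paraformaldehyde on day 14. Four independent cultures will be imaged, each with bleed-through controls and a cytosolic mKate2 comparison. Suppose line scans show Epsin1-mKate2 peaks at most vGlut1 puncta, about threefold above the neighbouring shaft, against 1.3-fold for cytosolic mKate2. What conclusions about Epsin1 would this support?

Let's start with what a red peak measures: the amount of mKate2 in the optical volume. Boutons are fatter than the shaft, so even a freely diffusing protein peaks there. If Epsin1 had no preference for boutons, we would expect roughly the 1.3-fold seen with cytosolic mKate2. We see threefold, or about 2.3 times more than volume predicts. The fusion would have to more than double relative bouton volume to explain that, which is unlikely and should be noticeable.

Could the green marker supply the signal? Fixation collapses vesicle pH gradients, so pHluorin will be bright in neutral medium. However, we have bleed-through controls, and the cytosolic comparison carries the same marker.

We should also consider overexpression. Aggregates could make peaks, but they would have little reason to coincide with most vGlut1 puncta. Excess protein is more likely to saturate binding sites and raise the shaft signal, understating enrichment.

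So we can conclude that tagged Epsin1 is present along axons and concentrated at presynaptic vesicle clusters, by roughly twofold after allowing for volume. This fits a role in vesicle endocytosis, although showing that function would need a perturbation, and antibody staining would test whether native Epsin1 is distributed similarly.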